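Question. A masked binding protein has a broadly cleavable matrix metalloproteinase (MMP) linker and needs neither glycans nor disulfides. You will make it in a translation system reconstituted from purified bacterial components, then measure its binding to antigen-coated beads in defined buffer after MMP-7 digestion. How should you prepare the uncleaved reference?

Model answer. Misfolding through missing modifications is the obvious worry, but this protein requires none. The subtler issue is whether production supplies the activator, making the reference partly treated. A DNA-unwinding enzyme can seem not to need ATP, probably because it retains nucleotide from its preparation.

That would require an MMP source. HEK-293T cells provide one, expressing MMP-2, -11, -15, -16 and -17, and can almost fully activate such proteins. Marimastat suppresses this incompletely, while deleting all five genes can remove it. Labs' results differ, so protein from those cells needs checking.

Here neither synthesis nor readout contains cells or MMPs. Simply split the preparation, give one half MMP-7 and the other buffer, and incubate them identically. The buffer half is the reference.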